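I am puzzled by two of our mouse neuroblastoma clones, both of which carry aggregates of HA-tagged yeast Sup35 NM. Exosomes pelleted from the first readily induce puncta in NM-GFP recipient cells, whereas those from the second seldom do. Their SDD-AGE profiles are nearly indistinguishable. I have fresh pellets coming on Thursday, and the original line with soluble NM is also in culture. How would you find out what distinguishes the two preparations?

Cross-link Thursday's exosomes before any detergent touches them, using 0.005% glutaraldehyde in PBS at 37°C for 15 minutes, with equal NM per sample. Then quench with Tris and immunoblot after SDS-PAGE, comparing the oligomer ladders. SDD-AGE can hide marked differences here because it dissolves fragile assemblies and blurs small ones.

Process both exosomes and lysate from your original line alongside. Its lysate should stay monomeric, but its exosomes may smear without containing aggregates, so judge your clones against them. A causal role for small oligomers is unproven, so also count particles before explaining the induction.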